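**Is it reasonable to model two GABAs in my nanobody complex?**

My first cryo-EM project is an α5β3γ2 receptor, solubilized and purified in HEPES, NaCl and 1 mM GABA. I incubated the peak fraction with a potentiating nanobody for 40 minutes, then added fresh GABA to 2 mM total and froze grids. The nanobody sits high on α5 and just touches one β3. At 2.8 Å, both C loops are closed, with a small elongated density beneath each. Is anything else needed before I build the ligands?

Your purification buffer already contained 1 mM GABA, so the receptor was saturated before it ever met the nanobody. That makes this an agonist-first preparation, regardless of the final top-up, and two GABAs is the natural reading.

The reason to check is that a potentiator given to an unliganded receptor may close the pocket of a subunit it touches, even through a small, distant contact. Agonist added afterward can then be shut out. The evidence for that is slight, and one would test it by comparing both mixing orders. In your sample, though, the pockets had the whole purification in which to fill. You have no need for a second dataset or for special doubt about the contacted β3.

Just build as you normally would.

1. Use the reconstruction refined in C1, since the receptor is asymmetric and each pocket should be supported by its own density.
2. Display both sites at the same threshold. Make sure that the nearby side chains are well defined and do not themselves account for the elongated features.
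3. Place a GABA in each feature by fitting it to your map, without carrying coordinates over from another structure.
4. Refine with suitable ligand restraints. Inspect clashes, hydrogen bonds and local fit, and check that the ligand B-factors are reasonable beside those of neighboring residues.
5. Describe loop C and subunit orientation by comparison with agonist-bound and antagonist-bound structures. Cite the ligand density as your evidence of binding, and the superpositions as your evidence of conformation.
6. If you go on to discuss how the nanobody potentiates, relate the model to binding and washout measurements, as you would for any modulator.

When you write the methods, state that GABA was present from solubilization onward, and give the nanobody incubation time. Provided the routine validation is satisfactory, deposit the model with both sites occupied.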